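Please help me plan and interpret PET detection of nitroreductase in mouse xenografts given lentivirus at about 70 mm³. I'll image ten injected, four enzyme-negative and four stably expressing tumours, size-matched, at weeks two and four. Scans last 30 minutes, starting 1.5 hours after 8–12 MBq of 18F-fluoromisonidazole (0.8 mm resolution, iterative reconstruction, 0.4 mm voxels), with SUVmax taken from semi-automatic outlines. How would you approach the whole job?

Let's follow the tracer. It circulates, diffuses into cells and is retained where nitroreductase or hypoxia allows its reduction, while unbound tracer slowly clears. A cold mouse under prolonged anaesthesia could have altered tumour perfusion and oxygenation, so we keep animals warm and awake during uptake and use identical anaesthesia for scanning. Size-matched negative tumours then give us a fair hypoxic background.

At 1.5 hours, about 57% of the fluorine-18 remains undecayed, leaving ample counts for a 30-minute scan. Could one noisy 0.4 mm voxel still fool us? Taking the maximum biases readings upward, perhaps by roughly 10–20%, but matched sizes, doses and reconstruction make that bias similar across groups. It could blur a marginal difference but is unlikely to create a substantial one. SUVmax also suits patchy transduction, which a whole-tumour mean would dilute.

So we go ahead as planned, fixing reconstruction and outlining settings, correcting for decay and residual syringe activity, and checking hot spots against SUVpeak. We first confirm that stable tumours exceed negatives, then compare injected tumours with both at each session. We expect focal uptake above the negatives, probably intermediate, indicating functional expression rather than the fraction transduced. Terminal nitroreductase and pimonidazole staining can confirm its source.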